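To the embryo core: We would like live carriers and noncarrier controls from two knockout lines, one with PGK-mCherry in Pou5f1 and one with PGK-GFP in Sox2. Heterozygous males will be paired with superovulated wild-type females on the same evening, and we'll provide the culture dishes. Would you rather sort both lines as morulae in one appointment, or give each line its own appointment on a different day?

Please take separate appointments, for this reason. Sharing a session assumes that sharing a promoter means sharing a schedule, yet your cassettes occupy genes that switch on at different ages. A marker's onset can follow the gene it occupies. Local regulatory elements might explain this, although nobody should treat that as settled.

At a joint morula session, the red line should divide properly while nearly all of the green line looks negative. You would lose those carriers and, worse, receive them labelled as controls.

We forecast PGK reporters locus by locus, from the host's strong zygotic transcription. That means around the 8-cell stage for Pou5f1 and the blastocyst for Sox2. We'll provisionally book the first line as morulae and the second at about E4.5. Since fluorophore and cassette design may also affect visibility, send a small advance batch of each for individual imaging beside noncarriers, followed by genotyping. On sorting days we'll look for roughly half positive, and we recommend immunostaining samples of both pools for the targeted protein.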